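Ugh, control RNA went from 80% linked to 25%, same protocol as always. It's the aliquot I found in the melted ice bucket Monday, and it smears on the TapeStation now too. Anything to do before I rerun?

That aliquot has almost certainly degraded, so bin it and rerun with a fresh one from the freezer. Any break between your two assay sites separates them, so a smear and a fall from 80% to 25% linked are just what you'd expect after a spell in meltwater. A cleanup won't rescue it.

Before committing a plate, put the fresh aliquot on the TapeStation and compare it with an old good trace. If it looks normal, make new cDNA and run your usual protocol, with the control in duplicate and a no-template well. Discard any cDNA made from the bad tube. Also check what else was in that bucket: replace any RT enzyme or master mix, and get a trace on any sample RNA before using it.

If the fresh aliquot smears too, suspect the stock or RNase introduced during dilution. Try another with unopened nuclease-free water and new tubes, and remake the stock if that also fails. If the trace is clean but linkage stays low, the RT is the next suspect, so try fresh enzyme and primer. I doubt you'll need either step.

Samples from the failed run are probably fine if they stayed out of the bucket. Repeat two or three beside the new control, and if it returns to about 80% and they match their earlier values, it's reasonable to keep the rest.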